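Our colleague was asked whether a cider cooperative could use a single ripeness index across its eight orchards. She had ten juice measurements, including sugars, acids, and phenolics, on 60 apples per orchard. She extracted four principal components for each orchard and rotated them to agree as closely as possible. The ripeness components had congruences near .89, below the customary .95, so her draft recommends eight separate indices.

The recommendation does not yet follow. Independently fitted components absorb different noise, and exactly shared ones frequently fail that cutoff however well they are rotated.

She should standardize within orchards and fit one simultaneous model, increasing the number of components with identical loadings from zero to four. She should then plot explained variance and keep the most constrained model before it clearly drops. If ripeness is among the common components, a single index is supported. Because similar components can pass as identical, she should confirm this in neighboring solutions.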